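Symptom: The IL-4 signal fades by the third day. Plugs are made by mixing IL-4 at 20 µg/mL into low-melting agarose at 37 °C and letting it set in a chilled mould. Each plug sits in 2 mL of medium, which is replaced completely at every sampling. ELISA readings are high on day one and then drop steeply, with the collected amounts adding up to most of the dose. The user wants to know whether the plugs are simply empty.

A weak signal can mean that a cytokine was lost while its gel was being made. That concern arises when dilute protein sits in a photocuring mixture, where initiator radicals probably damage it or attach it to the network. These plugs set by cooling, which generates no radicals, and most of the dose has turned up in the medium. The ordinary reading is right: the IL-4 has diffused out. Agarose pores are much larger than this protein and do little to hold it back.

Handle it as a normal burst release.

1. Multiply each concentration by the volume collected, rerunning any samples above the standard curve at a greater dilution.
2. Add these masses and divide by the mass mixed into the plug to get the cumulative fraction released.
3. Plot that fraction against time. An early plateau near the full dose indicates depletion.
4. Find the first interval in which the concentration falls below what your cells need.

Replace the plugs before that interval, or add soluble IL-4 at each feed.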